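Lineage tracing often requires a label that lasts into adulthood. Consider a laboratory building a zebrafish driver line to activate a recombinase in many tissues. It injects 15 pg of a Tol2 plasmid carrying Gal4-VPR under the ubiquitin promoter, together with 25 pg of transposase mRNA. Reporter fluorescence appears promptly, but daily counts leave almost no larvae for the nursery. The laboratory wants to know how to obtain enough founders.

Founder production requires a construct that fish can live with. Sustained, ubiquitous Gal4-VPR is almost uniformly lethal at this dose, whereas QF-VPR is usually tolerated. Their shared activation domain implicates the part of Gal4 that binds DNA. Larger injection rounds merely recover exceptions that probably express little driver.

The laboratory should adopt QF-VPR with a QUAS responder and use an inducible promoter. Even QF-VPR can be harmful at high doses, and ubiquitous founders may be scarce or transmit weak expression. With a heat-shock promoter, one-hour treatments at 37°C from day two are a sensible start.

Published support is narrow, so tolerance must be measured locally. Test 1, 3, 7.5 and 15 pg with transposase in about 100 embryos each, drawn from three clutches. Include transposase by itself and with a frameshifted driver, and follow deformity and death through day five. Divide the number of larvae to be raised by the healthy, reporter-positive fraction of those injected, and allow extra. Finally, confirm brightness and recombination in the offspring, since a viable line may still be too weak to use.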